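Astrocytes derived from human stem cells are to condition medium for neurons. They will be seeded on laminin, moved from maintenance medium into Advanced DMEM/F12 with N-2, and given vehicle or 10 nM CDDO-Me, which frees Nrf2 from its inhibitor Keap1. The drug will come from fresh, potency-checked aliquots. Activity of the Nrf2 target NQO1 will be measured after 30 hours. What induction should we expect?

Degraded drug is the usual worry, but the checked aliquots dispose of that. More consequential is that the controls also enter a new, complex environment. Whenever something besides the treatment delivers the same input, the comparison measures only whatever response is left over. Cancer cells rinsed free of a kinase inhibitor, for instance, can keep its target suppressed overnight, possibly by retaining drug, so their "untreated" wells are still inhibited.

Here the unplanned input would come from the medium, and rinsing would not help. If vehicle cells already make nearly all the NQO1 they can, the ratio will approach one, and we might wrongly declare these astrocytes too immature to respond.

In primary human astrocytes, Advanced DMEM/F12-based medium can raise basal Nrf2 activity without neurons, cAMP or GDNF, and Keap1-directed activators can lose their whole effect in co-culture. Nobody knows which ingredient is responsible. For stem-cell-derived astrocytes, little or no induction is therefore a suspicion to test.

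Run vehicle and CDDO-Me in maintenance medium, the planned medium and Neurobasal/B-27, keeping readings within the assay's linear range. Divide each vehicle value by the maintenance vehicle value. A high ratio with no drug response suggests saturation, and Nrf2 siRNA should then remove the rise. In that event, move to a base with a low baseline and intact induction before dropping supplements or adding replicates.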